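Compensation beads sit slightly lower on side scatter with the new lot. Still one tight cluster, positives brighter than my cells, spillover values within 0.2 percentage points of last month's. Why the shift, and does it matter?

It's almost certainly ordinary variation between lots, and it doesn't matter for your compensation. Side scatter is sensitive to bead diameter, refractive index and surface finish, so a small manufacturing difference is enough to move the cluster visibly.

Compensation is calculated from the fluorescence differences between positive and negative beads, and scatter only serves to pick out the singlets. You have one tight cluster, positives brighter than your cells and spillover values within 0.2 percentage points, which is the sort of agreement you'd expect from repeating the controls with the same lot.

Move the bead gate to centre it on the new cluster, check that the change applies to all your single-stain controls, and keep the scatter settings for your cells as they are. If your negative beads come in a separate vial, use positives and negatives from the same lot, because the calculation assumes that they have the same autofluorescence. That's the easy slip when there's a little of the old kit left over.

You'd only have reason to look at the instrument if your cells and daily QC beads also dropped on side scatter, in which case check the detector setting and clean the flow cell. Otherwise, note the lot number and date, save the adjusted gate in your template and carry on with the new matrix.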